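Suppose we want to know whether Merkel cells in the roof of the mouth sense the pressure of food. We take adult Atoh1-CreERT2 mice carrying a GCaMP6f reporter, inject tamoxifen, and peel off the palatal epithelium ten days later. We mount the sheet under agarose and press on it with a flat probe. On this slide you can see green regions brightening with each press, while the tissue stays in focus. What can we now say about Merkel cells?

First, find out what the green cells are. Stain whole mounts for GFP and the Merkel marker keratin 8, or K8, and divide the double-positive cells by all GFP-positive cells. Use areas if you cannot see cell borders. That fraction is your specificity, and it decides whose response you are watching.

You might think this unnecessary, given the driver's reputation in skin. But in the adult mouth, as much as nine tenths of its label can lie outside Merkel cells. Those other cells, probably keratinocytes, also respond to pressure, sometimes more strongly. Their calcium signals are real, so no motion control will expose the mistake. The evidence on this driver is limited, which is why your own stain gets the last word.

If specificity is poor, extra tamoxifen is unlikely to help. Move to VGLUT3-Cre, the better starting choice, and stain again. Then measure individual cell bodies about 9–12 µm across, taking only clustered cells if you extend the work to gingiva.

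And our slide? Until each responder proves K8-positive, it shows that labeled epithelial cells respond to compression.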